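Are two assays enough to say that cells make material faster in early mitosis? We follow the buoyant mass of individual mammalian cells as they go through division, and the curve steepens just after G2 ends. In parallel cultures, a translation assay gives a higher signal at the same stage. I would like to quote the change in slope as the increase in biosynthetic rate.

You could be crediting biosynthesis with solutes gained during mitotic swelling, possibly ions. Translation can rise simultaneously without explaining that extra mass. Repeat both assays with vehicle and with EIPA, starting at 10 µM one to four hours before mitosis. Verify that it blocks swelling and spares G2 growth, since this control has had little testing. Compare mitotic-to-G2 ratios of mass-normalised slopes. Provided translation is unchanged, quote the inhibited ratio and label whatever excess disappeared as swelling-associated. A surviving excess favours biosynthesis, whereas reduced translation leaves the question open.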